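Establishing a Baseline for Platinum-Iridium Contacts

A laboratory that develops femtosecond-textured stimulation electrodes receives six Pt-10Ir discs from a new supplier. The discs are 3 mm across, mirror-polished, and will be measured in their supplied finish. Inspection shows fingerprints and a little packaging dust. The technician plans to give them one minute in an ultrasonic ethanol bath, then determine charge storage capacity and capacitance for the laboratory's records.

The technician's plan is appropriate. Sonication becomes a concern when laser processing has built fragile structures on the metal. On Pt-10Ir textured near 10 J/cm², a minute in ethanol can detach fragments as large as 5–10 µm and reduce electrochemical performance without leaving an obviously damaged surface. Such parts are better cleaned with CO₂ snow. These discs, however, are polished. They have no pillars to break, so ordinary cleaning applies.

1. Handle each disc by its edge and place it face up in its own vessel of clean ethanol. Separating the discs prevents them from scratching one another.

2. Sonicate for one minute. Rinse with fresh ethanol and then deionized water, and dry with clean nitrogen.

3. Inspect the face under a microscope. Repeat the wash if grease remains, since an organic film can block part of the electrode.

4. Mount the disc so that a known area contacts the electrolyte. A fully exposed face 3 mm across has a geometric area of about 0.071 cm².

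5. Record voltammograms in phosphate-buffered saline at 50 mV/s from −0.6 to 0.8 V against Ag/AgCl. Run 45 cycles and confirm that the last traces overlap.

6. Calculate charge storage capacity as ∫|I|dt over the final cycle divided by geometric area. State that the value includes both anodic and cathodic charge.

7. Acquire an impedance spectrum, fit a Randles circuit and divide the capacitance by the same area. Report the mean and spread of both quantities across the discs.

These values can be accepted as the baseline for the supplied material. If one disc disagrees with the others, examine its seal, electrical connection and cleanliness in the usual way.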